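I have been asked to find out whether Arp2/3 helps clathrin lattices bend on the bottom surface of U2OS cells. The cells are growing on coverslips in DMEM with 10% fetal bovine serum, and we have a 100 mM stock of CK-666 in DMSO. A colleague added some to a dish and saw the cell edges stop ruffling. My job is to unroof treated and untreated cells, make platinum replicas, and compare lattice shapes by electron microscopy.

The 10% serum is what catches my attention. In 2–10% serum, plenty of branched actin survives CK-666, so simply dosing these dishes would understate what Arp2/3 does. Quiet cell edges do not prove inhibition at lattices. Whether serum inactivates the drug or stimulates Arp2/3 is unsettled, but I need to lower it either way.

I will move the attached cells into DMEM with 0.1% serum for about 18 hours. They then get 4 hours in L-15 with 0.1% serum and 200 µM CK-666, at 37°C without added CO₂. That means 4 µL of stock per 2 mL. These times are working conditions, not proven minimums.

Starvation itself makes flat lattices somewhat larger and more common, so my baseline must receive identical media with 0.2% DMSO. A third group stays in 10% serum.

Branches return within 30 seconds in warm, drug-free medium with serum. I will therefore move coverslips straight into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin, sonicate for one second, and fix immediately in 2% glutaraldehyde.

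The evidence on serum is qualitative, so my first measurement in each group will be the fraction of lattices touching branched actin. Controls should keep their networks and most treated lattices should lose them, although unbranched filaments will stay. If branches remain common, unchanged shapes settle nothing.

Only then will I count flat, domed and spherical lattices and measure their areas. I expect more and larger flat ones, and will confirm enlargement by fluorescence in intact cells. For reversibility, I will switch both drug and vehicle groups into warm L-15 with 10% serum and unroof every 30 seconds.

If cells detach, I will skip overnight starvation and try 100 µM for 4 hours in 0.1% serum. If they cannot bear low serum at all, I will keep the serum and report partial inhibition.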